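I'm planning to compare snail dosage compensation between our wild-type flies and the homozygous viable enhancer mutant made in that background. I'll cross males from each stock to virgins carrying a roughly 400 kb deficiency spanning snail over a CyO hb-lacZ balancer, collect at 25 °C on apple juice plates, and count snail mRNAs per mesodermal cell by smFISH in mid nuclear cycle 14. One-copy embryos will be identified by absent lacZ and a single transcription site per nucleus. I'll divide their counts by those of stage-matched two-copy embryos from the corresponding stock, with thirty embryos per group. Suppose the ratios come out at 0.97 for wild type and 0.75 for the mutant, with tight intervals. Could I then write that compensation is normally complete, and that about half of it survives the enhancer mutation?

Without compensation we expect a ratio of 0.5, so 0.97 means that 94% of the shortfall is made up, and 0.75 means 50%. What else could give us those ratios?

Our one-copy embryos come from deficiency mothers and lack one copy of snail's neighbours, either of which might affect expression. Snail is transcribed zygotically, so the mother matters only if something in her egg influences that expression. There is room for this, since early transcription relies on maternal products, including the Dorsal that activates snail. Our deficiency mothers make their eggs with one copy of a 400 kb region and a balancer, while the control mothers have neither. We could therefore be crediting the embryo with a difference it was handed in the egg.

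We could not predict from this that snail actually changes, let alone rises. It took experimental measurement with snail deficiencies to find that supplying one maternally can lift these ratios by around 0.25. That knowledge is narrow, and the loss of oogenesis genes is only a suspected cause. A shift of that size would leave our wild type compensating partly and our mutant perhaps not at all.

So we cannot write either half of the claim yet. We will cross deficiency males to wild-type and mutant virgins, count thirty one-copy embryos from each, and compare them with thirty from the mother's own stock. Those ratios will supply our estimates, described as compensation over this deficiency because the neighbours are still missing. Keeping the planned crosses alongside will reveal any effect of cross direction.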